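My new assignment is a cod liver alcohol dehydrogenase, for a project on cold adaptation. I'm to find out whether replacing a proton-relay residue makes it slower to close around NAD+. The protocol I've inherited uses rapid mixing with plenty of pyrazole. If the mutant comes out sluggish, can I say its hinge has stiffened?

I couldn't say that from pyrazole alone. In the horse liver relay mutant H51Q, a pyrazole-specific step is slow enough to masquerade as badly impaired closure. Cod may differ, so a low rate stays unassigned.

More ligand won't hurry anything after binding, but switching ligands changes that chemistry while leaving earlier steps alone. I'll therefore titrate pyrazole and trifluoroethanol separately against varied NAD+ for both proteins, following trifluoroethanol by fluorescence. A pyrazole-specific gap should mostly close with a fast second trap, and if it does, I'll drop the stiff-hinge explanation.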